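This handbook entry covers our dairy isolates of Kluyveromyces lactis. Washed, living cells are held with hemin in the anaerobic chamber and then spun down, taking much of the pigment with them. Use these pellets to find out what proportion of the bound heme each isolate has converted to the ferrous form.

The customary 40% pyridine extraction can inflate ferrous readings, probably by releasing reductants from cells. Proceed anaerobically as follows.

1. Resuspend in 600 µL of **10% pyridine/0.2 M NaOH for 1–2 minutes** to strip surface heme gently.
2. Centrifuge immediately to end cell contact.
3. Combine 500 µL supernatant, 125 µL phosphate-buffered saline and 375 µL of 40% pyridine/0.2 M NaOH, reaching 20% without cells present.
4. Read sealed, then add dithionite. A557 before divided by A557 after gives the fraction reduced.

Evidence across species is thin, so compare 10%, 20% and 40%, keeping the lowest with steady readings and adequate recovery.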